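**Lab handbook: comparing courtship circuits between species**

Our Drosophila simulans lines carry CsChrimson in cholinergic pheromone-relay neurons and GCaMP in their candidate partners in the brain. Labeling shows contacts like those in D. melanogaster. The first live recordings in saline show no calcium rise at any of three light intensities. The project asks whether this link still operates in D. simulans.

1. **Do not score the link as lost.** Inhibition can conceal a working input however you adjust the light.
2. **Image the contacted dendrites in carbogenated saline**, because axons can give unclear answers. Deliver four 5 s trains, 20 s apart (10 ms pulses, 40 Hz).
3. **Incubate silent preparations for 15 minutes in 150 µM picrotoxin and 50 µM CGP54626, then restimulate without washing.** This is the essential step, as it removes inhibition through GABA-A, GABA-B and glutamate-gated chloride receptors.
4. **Also test the mixture with 300 µM picrotoxin.** It may enlarge the response, and these doses are borrowed from one melanogaster connection, so they need checking here.
5. **Treat retinal-free siblings identically.** Disinhibited neurons fire spontaneously, so a real response must follow the light and be absent from siblings.
6. **Separate sexes and mating states**, since wiring and responsiveness can differ.
7. **Report saline and drug results together.** An unmasked response supports a retained pathway that is suppressed in our preparation, though possibly indirect. Persistent silence does not demonstrate evolutionary loss.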